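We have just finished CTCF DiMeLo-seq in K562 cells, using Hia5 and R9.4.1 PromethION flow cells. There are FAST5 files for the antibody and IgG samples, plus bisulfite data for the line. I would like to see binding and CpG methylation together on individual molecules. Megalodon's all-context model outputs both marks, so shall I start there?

Give each mark its own analysis. The 6mA deposited around CTCF alters the current and badly degrades that model's CpG calls, exactly where you need them. Nanopolish and nanoHiMe use hidden Markov models that tolerate it.

After standard high-accuracy Guppy basecalling and minimap2 alignment, run `nanopolish index`, followed by `nanopolish call-methylation`. Accept log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, leaving everything between out of your fractions. Neighbouring CpGs may be scored together.

For binding, have nanoHiMe score 6mA over roughly 50-bp windows. Begin with a strict log-likelihood ratio cutoff of 32, then vary it, trading sensitivity against the antibody-to-IgG ratio of positive-window fractions within peaks. Merge the two outputs on read identifier and coordinate.

Support for this advice is limited to developer testing involving a single Megalodon model, so verify it with your bisulfite data. Calculate correlation and mean signed difference at labelled CTCF regions and elsewhere separately, because a genome-wide figure can look healthy while the peaks are wrong.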